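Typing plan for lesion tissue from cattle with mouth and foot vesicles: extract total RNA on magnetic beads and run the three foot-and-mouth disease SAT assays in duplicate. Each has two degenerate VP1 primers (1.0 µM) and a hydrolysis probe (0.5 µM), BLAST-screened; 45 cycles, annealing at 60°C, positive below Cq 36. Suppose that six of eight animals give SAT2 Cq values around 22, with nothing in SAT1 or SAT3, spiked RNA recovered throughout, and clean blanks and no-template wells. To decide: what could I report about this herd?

Let's first ask whether the SAT2 signal could be spurious. A Cq of 22 is 14 cycles inside our cutoff, or roughly ten thousand times more template. Degenerate primers can misprime, but we also need the probe to bind, and our blanks are clean. Trace contamination or background is a poor explanation for six strong signals from typical lesions. Cross-reaction with another serotype is also unlikely, given how much VP1 differs between serotypes and that the other two assays are silent.

What about our negatives? Spike recovery argues against failed extraction or inhibition, but older lesions can hold little virus, and VP1 mismatches can hide a strain. We also haven't tested for O, A or Asia 1. That limits what we can exclude without weakening the positives.

So we can report foot-and-mouth disease in this herd, serotype SAT2, with viral RNA detected in six of eight sampled animals and no SAT1 or SAT3 detected. We record the other two as not detected and manage them as part of an infected herd. We notify the veterinary authority immediately, keep the animals from moving, and send material to the reference laboratory for confirmation and VP1 sequencing to guide tracing and vaccine choice.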